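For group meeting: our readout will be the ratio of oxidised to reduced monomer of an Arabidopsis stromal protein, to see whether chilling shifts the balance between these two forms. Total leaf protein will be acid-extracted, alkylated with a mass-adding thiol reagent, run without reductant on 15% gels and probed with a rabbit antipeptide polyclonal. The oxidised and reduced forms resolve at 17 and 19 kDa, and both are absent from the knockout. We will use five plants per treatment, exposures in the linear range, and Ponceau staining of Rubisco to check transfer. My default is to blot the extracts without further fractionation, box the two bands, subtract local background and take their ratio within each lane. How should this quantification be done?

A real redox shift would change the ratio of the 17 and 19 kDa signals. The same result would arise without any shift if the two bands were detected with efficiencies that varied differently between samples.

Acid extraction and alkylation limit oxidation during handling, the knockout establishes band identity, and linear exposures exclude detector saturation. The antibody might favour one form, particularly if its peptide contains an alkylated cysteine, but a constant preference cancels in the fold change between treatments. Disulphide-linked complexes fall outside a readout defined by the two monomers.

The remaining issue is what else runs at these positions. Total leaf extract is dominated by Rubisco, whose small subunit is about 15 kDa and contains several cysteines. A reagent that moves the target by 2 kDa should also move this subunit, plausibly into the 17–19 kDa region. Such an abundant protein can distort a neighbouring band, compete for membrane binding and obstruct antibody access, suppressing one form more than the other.

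What decides the matter is whether such an effect could track the treatment, because the aim is to detect a shift with chilling. The two forms already appear as separate, measurable bands, so any neighbour is not preventing their detection. All samples are the same tissue, extracted and alkylated alike, and comparable loads will put about the same quantity of Rubisco beside those bands. If it dimmed the oxidised form by a fifth in both groups, both ratios would fall by a fifth and the fold change would be untouched. A false shift would need an overlap that is so far only conjecture, together with a substantial, consistent difference in Rubisco between groups. The Ponceau stain in the protocol would display such a difference anyway.

Added signal is no greater concern. Both bands vanish in the knockout, and anything the antibody picks up at the large subunit lies around 50 kDa, well outside the measured region. Fractionation would introduce handling and possible unequal losses with no evident gain.

I would quantify as proposed, boxing the 17 and 19 kDa bands in unfractionated extracts, subtracting local background and dividing one by the other in each lane. Interleave chilled and control samples on the gel, and report the fold change from the five plants in each group.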